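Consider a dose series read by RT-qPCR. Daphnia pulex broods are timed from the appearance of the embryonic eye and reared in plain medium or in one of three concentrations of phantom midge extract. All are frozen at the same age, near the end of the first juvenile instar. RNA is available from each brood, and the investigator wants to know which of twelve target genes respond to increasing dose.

Add two assays to the panel: chitin synthase 1 (kkv) and neverland1 (nvd1). Both transcripts climb from low after a molt to high before the next. Equally old broods can occupy different molt sub-stages, which can affect expression more than the extract does. If high-dose broods lag, any target that rises before molting acquires a convincing downward dose curve. Reference genes cannot correct this.

Assay every brood separately, normalize to stable references, and plot the two markers against each other on a log scale. Where clusters appear, tabulate them against dose and compare doses only within clusters where they are replicated. Report any broods left out.

Next, take the first principal component of the two log marker values as a phase score. For each target's log expression, compare the linear models `~ phase + dose` and `~ phase`. Doses whose scores do not overlap cannot be distinguished from phase.

Sub-stages are documented in only one clone, and staging by RT-qPCR is untested, so first confirm that both markers rise across an instar in your untreated animals.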